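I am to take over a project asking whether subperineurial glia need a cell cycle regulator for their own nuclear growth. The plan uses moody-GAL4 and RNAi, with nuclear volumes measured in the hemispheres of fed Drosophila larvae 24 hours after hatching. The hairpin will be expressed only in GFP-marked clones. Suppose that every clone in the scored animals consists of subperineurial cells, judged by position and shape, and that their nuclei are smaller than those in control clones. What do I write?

My first thought is that moody-GAL4 also labels almost half of neuropil glia at this age. That matters when an effector is driven across the whole pattern, where I would need subtype counts before naming the responsible cells. Here, though, the hairpin is confined to clones, and all the clones in these animals are subperineurial. No neuropil glia express it, so a separate reporter cross would add nothing to the attribution. I will make the ordinary comparison with control clones and write that subperineurial glia need the regulator for normal nuclear growth.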